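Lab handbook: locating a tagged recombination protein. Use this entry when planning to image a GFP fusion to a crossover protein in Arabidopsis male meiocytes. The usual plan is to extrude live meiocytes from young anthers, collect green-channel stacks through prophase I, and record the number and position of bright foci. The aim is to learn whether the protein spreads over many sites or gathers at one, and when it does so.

Arabidopsis male meiocytes typically contain one bright green dot without any transgene. Recording every focus can therefore give your protein a location it does not have.

1. Grow nontransgenic plants of the same accession alongside the tagged line. Results vary from lab to lab, so you need to see the background on our microscope.
2. Image both at matching stages with identical settings, taking whole-cell stacks so that no dot is missed.
3. Compare the number, position and brightness of foci. A lone dot that also occurs in the control is no evidence of localization.
4. Do not carry over the timing used for chromosome counts. The dot disappears in mid-uninucleate microspores, which allows WOX2-driven CENH3-GFP counts at the late uninucleate stage (slightly low, probably from centromere overlap), but your protein must be seen during meiosis.
5. Repeat the comparison for each new accession, reporter or growth condition, as the background may change.
6. Report only foci that you can distinguish from the control pattern. If there are none, change the imaging settings or immunostain spreads for the protein.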